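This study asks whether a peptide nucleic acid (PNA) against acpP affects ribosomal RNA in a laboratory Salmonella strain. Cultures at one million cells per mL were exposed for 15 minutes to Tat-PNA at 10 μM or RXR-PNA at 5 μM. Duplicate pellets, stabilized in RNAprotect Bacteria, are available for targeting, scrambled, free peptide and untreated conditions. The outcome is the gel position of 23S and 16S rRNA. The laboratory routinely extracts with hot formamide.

**Extraction.** The primary analysis will use enzymatic lysis, because hot formamide can markedly shift both rRNA bands from Tat-PNA-treated cells, and column cleanup does not correct this. Pellets will spend 5 minutes at room temperature in TE (pH 8.0) with 0.5 mg/mL lysozyme. We will add 3.5 volumes of RLT, then 1.5 times the combined volume of absolute ethanol, and purify on miRNeasy columns.

**Validation.** Duplicates will undergo formamide lysis with identical columns. Every intact conjugate will be included, since normal results with free Tat or RXR-PNA cannot validate extraction after Tat-PNA.

**Measurement.** We will separate 75 ng of each RNA on 6% polyacrylamide with 7 M urea and stain with SYBR Gold. The artifact is only qualitatively characterized, so we will record its direction and size ourselves.

**Decision rule.** Displacement shared by the scrambled conjugate and absent after lysozyme will be classified as an extraction artifact. Only changes specific to the targeting conjugate that persist after lysozyme will be pursued as antisense effects. A smear below 100 nucleotides will not alone count as degradation.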